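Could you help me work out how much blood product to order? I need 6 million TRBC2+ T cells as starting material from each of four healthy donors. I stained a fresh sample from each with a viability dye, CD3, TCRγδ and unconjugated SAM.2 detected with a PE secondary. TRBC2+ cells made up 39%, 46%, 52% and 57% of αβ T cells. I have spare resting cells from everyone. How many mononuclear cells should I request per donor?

Check those percentages before ordering, because every quantity depends on them. Healthy donors usually have around 60% TRBC2+ cells. Anti-TRBC2 clones are not interchangeable, and indirect SAM.2 staining can miss anywhere from a few positives to over a third, depending on the donor. Other laboratories' results are mixed, so test this on your spare cells.

1. Stain each donor with anti-TRBC2, directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and viability dye. Try JX1.1 alongside SAM.2 in separate tubes.
2. Confirm that the secondary recognizes only its intended primary and that the panel does not weaken JOVI.1 staining.
3. Gate live, single CD3+TCRγδ− lymphocytes and plot TRBC1 against TRBC2.
4. Accept a reagent that gives two distinct clusters, about 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points.
5. With that reagent, calculate f = TRBC2+ αβ T cells / all αβ T cells.
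6. Calculate mononuclear cells needed = 6 million / (f × αβ T cell fraction of mononuclear cells × expected fractional recovery).

Abundant double negatives beside a clean TRBC1 cluster suggest missed TRBC2+ cells. Keep them in the denominator. Dividing by the two single-positive populations leaves a bias, because the missed cells are still absent from the numerator.

If neither reagent passes, your healthy, resting cells allow a fallback. Provided TRBC1 gives two clean peaks, set a threshold in the valley and use f = TRBC1-negative αβ T cells / all αβ T cells. Label it as inferred, and remember that stray γδ cells or missed TRBC1+ cells raise it. Do not carry that shortcut over to patients, whose samples can contain spurious TRBC1-dim subsets or tumor cells lacking both chains.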